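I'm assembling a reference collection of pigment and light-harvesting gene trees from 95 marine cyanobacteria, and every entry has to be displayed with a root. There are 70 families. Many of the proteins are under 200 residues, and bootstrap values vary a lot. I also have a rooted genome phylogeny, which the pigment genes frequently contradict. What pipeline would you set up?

I would make minimal ancestor deviation (MAD) your starting point. Short proteins give error-prone trees, and those contradictions may also reflect transfer. Both undermine the obvious choice of rooting by the cheapest reconciliation with your genome phylogeny. When transfer is heavy, that choice tends to split off a few tips and can be little better than guessing.

For each trial root, MAD takes every pair of leaves i and j, finds their ancestor a, and calculates 2d(a,i)/d(i,j) − 1 from path lengths d. The smallest root mean square wins.

Next, reconcile the MAD-rooted trees and count transfers. For a family of 100 sequences, about five is your rough cutoff. Above it, publish the MAD root, even if its reconciliation score is a few percent worse than the best.

At or below it, reroot by parsimony, charging 1 for loss, 2 for duplication and 5 for transfer. The usual transfer charge of 3 gives poorer roots, even in organisms that exchange genes readily.

Finally, flag entries with strongly uneven substitution rates, since MAD is less dependable there.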